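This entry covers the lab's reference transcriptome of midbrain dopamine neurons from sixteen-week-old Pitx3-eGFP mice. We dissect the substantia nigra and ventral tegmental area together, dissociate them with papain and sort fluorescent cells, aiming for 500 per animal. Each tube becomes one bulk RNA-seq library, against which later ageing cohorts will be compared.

1. Breed in a Dat-Cre-driven tdTomato reporter and collect live double-positive singlets. GFP alone admits Dat-low neurons, about half lacking dopamine machinery. Record that Th-positive, Dat-low subtypes are excluded too.
2. Score both reporters, TH and Slc6a3 in age-matched sections, midline included, because Dat-low cells lie mostly medially.
3. Score a sorted aliquot likewise and compare, taking true abundances from tissue. Isolation can raise Dat-low cells from around 10% of green cells to over half. That figure is poorly established, so rely on our own counts.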